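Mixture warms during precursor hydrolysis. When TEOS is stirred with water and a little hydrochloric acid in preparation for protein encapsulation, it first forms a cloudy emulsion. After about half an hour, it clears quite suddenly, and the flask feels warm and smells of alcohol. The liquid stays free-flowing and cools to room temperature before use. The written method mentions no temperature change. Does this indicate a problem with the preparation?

No, this is what a successful hydrolysis looks like. TEOS and water don't mix, so they start as an emulsion. The acid-catalysed reaction releases heat and ethanol while converting TEOS into soluble silica species, and the ethanol helps dissolve the remaining TEOS, which explains the sudden clearing.

Stop the stirrer briefly to check that there is one clear phase with no oily droplets, then use it promptly once cool, as it slowly condenses on standing. Keep the interval between clearing and adding it to the protein consistent between batches, and make it fresh if it thickens or turns cloudy again.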